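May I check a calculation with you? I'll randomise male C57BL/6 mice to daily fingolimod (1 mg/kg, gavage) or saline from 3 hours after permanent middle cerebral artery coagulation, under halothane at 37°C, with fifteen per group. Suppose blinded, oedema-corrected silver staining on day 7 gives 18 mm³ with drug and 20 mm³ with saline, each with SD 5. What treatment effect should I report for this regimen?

Silver staining separates infarcted from surviving tissue, and the oedema correction adjusts for swelling, so with randomisation and blinding the difference in means estimates the regimen's overall effect on infarct volume. Fingolimod also acts on receptors in the heart and vessels, so might blood pressure or brain perfusion contribute? They might, but any such change is part of what this regimen does. It would matter only if you were attributing the effect specifically to lymphocytes, and your calculation doesn't depend on that.

The difference is 18 − 20 = −2 mm³, a 10% reduction. Its standard error is 5 × √(2/15), or 1.83 mm³. With 28 degrees of freedom, the 95% margin is 2.05 × 1.83, about 3.7 mm³, and t is 1.10.

I would report that day-7 infarcts were 2 mm³ smaller with fingolimod (95% CI, 5.7 smaller to 1.7 larger; p ≈ 0.28). That gives no clear evidence of protection, while remaining compatible with anything from a roughly 29% reduction to a 9% increase.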